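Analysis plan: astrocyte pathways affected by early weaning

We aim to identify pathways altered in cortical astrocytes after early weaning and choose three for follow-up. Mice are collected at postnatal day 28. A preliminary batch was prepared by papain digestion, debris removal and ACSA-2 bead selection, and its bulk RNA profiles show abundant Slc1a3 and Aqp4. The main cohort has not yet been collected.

Pathway ranking will proceed only after cell composition has been measured. At this age, ACSA-2 selection alone can deliver roughly 60% astrocytes and one-third O4-positive oligodendroglia. Astrocyte transcripts would still dominate, while unequal contamination could appear as a weaning effect. The preliminary batch will therefore remain exploratory.

For the main cohort, we will remove O4-positive cells before adding ACSA-2 beads. Fc-blocked suspensions will receive anti-O4 beads for 15 minutes at 2–8°C, be washed and pass through an MS column on the magnet. The flow-through and washes will then undergo ACSA-2 selection on fresh columns.

We anticipate about 85% astrocytes and 6% O4-positive cells. Because support for these values is thin, we will first split a suspension and compare purity and yield with and without depletion. Aliquots from both weaning groups will be stained for ACSA-2, O4 and viability. An O4-positive fraction well above 5–10% will prompt bead titration or repeated depletion.

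Pathways driven by myelin or microglial genes will qualify for follow-up only if in situ hybridization locates those transcripts within astrocytes.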